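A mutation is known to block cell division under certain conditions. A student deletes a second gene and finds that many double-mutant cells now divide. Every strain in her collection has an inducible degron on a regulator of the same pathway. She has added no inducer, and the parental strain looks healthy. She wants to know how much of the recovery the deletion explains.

**1. Does the healthy parent show that the tag is neutral?**

No. An uninduced degron can cut abundance roughly tenfold while leaving otherwise normal cells looking fine.

**2. Why doesn't a shared tag cancel out?**

Mutants can respond to a shortage that wild type tolerates, so the tag itself may rescue them.

**3. What should she measure?**

She should compare uninduced tagged and untagged protein using an antibody against the regulator, then score all four genotypes with and without the tag. The deletion's contribution is double-mutant rescue minus original single-mutant rescue within each background.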